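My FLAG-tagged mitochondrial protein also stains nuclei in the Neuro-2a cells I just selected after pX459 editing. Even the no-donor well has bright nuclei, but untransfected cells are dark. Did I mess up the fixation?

Your fixation is probably fine. pX459 expresses Cas9 with a 3xFLAG tag and nuclear localisation signals, so your antibody is almost certainly seeing Cas9. That explains why the no-donor well is bright and untransfected cells are dark, and puromycin has just enriched for the cells expressing plenty of it.

Here is what I'd do next:

1. Take the cells off puromycin and passage them for 10 to 14 days so that the plasmid and Cas9 dilute out. About 48 to 72 hours of selection is usually enough, and going longer favours plasmid integration.

2. If you want confirmation now, stain with anti-Cas9 or run a FLAG blot. Expect a band at about 160 kDa in both transfected populations, with your protein's band only in the cells that received donor. It may run slightly small if its targeting sequence is cleaved.

3. Restain using the same fixation, with a mitochondrial marker such as TOMM20 or HSP60. Carry the no-donor cells along and image them at identical settings. Once they go dark, you can interpret the FLAG signal in your edited cells, and a weak mitochondrial signal will be easier to see.

4. If some nuclei remain bright after two or three weeks, those cells have probably integrated the plasmid. Pick single clones and keep those that are Cas9 negative and correct by junction PCR and sequencing. Testing a duplicate plate for restored puromycin sensitivity is a cheap first screen.

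If you can't recover clean clones, repeat the edit with Cas9 RNP that has no FLAG tag, or switch the donor to HA or V5. Hold off on FLAG pulldowns or estimating knock-in efficiency by FLAG flow until Cas9 has gone, because both will pick it up.

Some mitochondrial proteins do have a nuclear pool, but I'd only pursue that if the signal persists in Cas9-negative clones. Meanwhile, mitochondrial staining that appears only with donor is a good sign that your knock-in has worked.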